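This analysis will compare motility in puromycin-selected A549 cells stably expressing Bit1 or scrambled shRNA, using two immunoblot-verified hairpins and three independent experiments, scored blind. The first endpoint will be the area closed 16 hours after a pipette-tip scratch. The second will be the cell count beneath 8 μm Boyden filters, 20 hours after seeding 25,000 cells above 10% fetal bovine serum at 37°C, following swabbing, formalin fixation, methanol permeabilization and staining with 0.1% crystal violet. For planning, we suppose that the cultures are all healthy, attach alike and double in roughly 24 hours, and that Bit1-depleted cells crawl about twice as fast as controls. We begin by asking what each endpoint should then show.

Let's start with what we physically measure. The scratch reports area newly covered by cells, and the filter reports stained cells left underneath after swabbing. Both respond to crawling, but also to division and survival, so we should ask whether Bit1 depletion could raise either with no change in speed.

With a 24-hour doubling time, numbers rise about 1.6-fold in 16 hours and at most about 1.8-fold in 20 hours. That happens in both groups, so it largely cancels from the filter ratio and adds a similar contribution to both scratches. To fake a twofold filter difference, depleted cells would have to double roughly every 11 hours, or half the controls would have to be lost. Bit1 does promote death after detachment, but our cells are suspended only briefly, attach alike and are healthy. With equal motility, we would therefore see essentially equal readouts.

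Could we instead hide a real difference by running out of room? A pipette scratch is roughly 500 to 800 μm wide, and A549 edges advance at very roughly 5 to 10 μm per hour. Two control edges would cover about 160 to 320 μm, which usually leaves room for a doubling, although a narrow wound might close. Likewise, the upper chamber gradually empties, but a twofold difference would be badly compressed only if a large share of controls had already crossed. Either ceiling would shrink the effect without reversing it.

So we expect both hairpins to increase both endpoints over scrambled. The area closed at 16 hours should approach twice the control value while a gap remains, and clearly more crystal violet-stained cells should lie beneath the filters at 20 hours. Twofold is a reasonable planning figure there too, though pore crossing needn't scale exactly with speed. Under our assumptions, both increases reflect faster migration.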